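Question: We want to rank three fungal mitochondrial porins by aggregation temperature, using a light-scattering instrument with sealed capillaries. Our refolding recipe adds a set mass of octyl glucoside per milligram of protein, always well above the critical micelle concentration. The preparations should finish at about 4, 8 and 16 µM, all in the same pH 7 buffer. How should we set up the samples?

Best answer: Because your recipe ties one ingredient to another, both will vary fourfold across the set. It is tempting to regard that as normalised, but encounters between molecules depend on how much is present per volume, and two competing influences need not grow at the same pace.

Your strongest preparation has the most porin available to aggregate and also the most micelles. With a barrel in LDAO, the detergent's protection can prevail, possibly because micelles keep unfolding proteins apart. I would suspect that your 16 µM porin could rank too high, although that needs testing in octyl glucoside.

A uniform detergent-to-protein ratio is not enough for a fair ranking. With your most plentiful porin, make one series spanning fivefold in protein at constant detergent, and another spanning eightfold in both, staying above the critical micelle concentration. Run both, as one may fall while the other climbs. Check circular dichroism and oligomers first. Select a low protein concentration where folding is good, transitions finish and trends are linear, then scan all three porins at identical protein and detergent concentrations and one rate, such as 1°C/min.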